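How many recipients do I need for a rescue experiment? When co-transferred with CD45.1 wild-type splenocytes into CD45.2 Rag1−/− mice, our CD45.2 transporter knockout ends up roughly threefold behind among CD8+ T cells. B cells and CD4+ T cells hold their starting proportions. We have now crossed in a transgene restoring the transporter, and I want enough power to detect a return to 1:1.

First measure where CD45.2 wild-type littermate cells finish against the same competitor, alongside the knockout in matched hosts. That is your rescue target. Normal CD45.2 CD8+ cells can trail two- to tenfold here despite balanced CD4+ and B cells, so complete rescue might never reach 1:1, and you may have no defect to rescue. Compute log2 of each recipient's output CD45.2/CD45.1 ratio divided by its input ratio. If knockouts score below littermates, use that difference and your observed variance to choose group sizes. Evidence on this bias is limited, so don't borrow a baseline.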